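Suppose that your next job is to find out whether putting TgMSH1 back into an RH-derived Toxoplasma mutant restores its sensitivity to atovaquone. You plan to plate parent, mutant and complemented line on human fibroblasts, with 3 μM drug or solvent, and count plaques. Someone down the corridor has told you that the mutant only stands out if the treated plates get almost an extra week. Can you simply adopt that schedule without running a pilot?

Yes, you can. At days 5–7, treated wells of both parent and mutant lack plaques, so a failed rescue would look like a successful one. By day 12, expect roughly two-thirds survival for the mutant and one-sixth for the parent. Those latecomers have most likely been dividing slowly throughout, though they could have paused until the drug faded. Leave the atovaquone on, fix all three treated lines together around day 12, and divide each count by its own solvent count. Call sensitivity restored if the complemented line survives no better than the parent.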